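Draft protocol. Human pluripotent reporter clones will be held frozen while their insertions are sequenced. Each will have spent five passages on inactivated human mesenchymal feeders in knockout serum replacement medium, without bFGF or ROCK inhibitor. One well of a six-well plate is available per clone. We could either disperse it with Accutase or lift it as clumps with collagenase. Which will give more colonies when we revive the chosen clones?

Comments. This choice sets many vulnerable units against a few sturdier ones. Which gives the larger total depends on the environment, so a preference learned elsewhere can point the wrong way. Habit favours clumps, but each ties up many cells in one potential colony and may take up cryoprotectant unevenly. With just one vial, a poor thaw could cost you a correctly targeted clone.

On these feeders, Accutase single cells recover more colonies despite the absence of ROCK inhibitor. The size of the benefit is uncertain, as is its cause.

1. Try both harvests on spare parental wells first, comparing undifferentiated colonies per harvested well about twelve days after thawing.
2. If the advantage holds, rinse each clone with PBS and incubate in 1 ml of Accutase at 37°C until it disperses readily, starting at nine minutes.
3. Pipette gently, add 4 ml of medium, strain, and spin at 200 × g for five minutes.
4. Freeze each well in one vial by your DMSO procedure.
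5. Revive on fresh mesenchymal feeders without bFGF, which suppresses recovery here, then check karyotype and pluripotency markers.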